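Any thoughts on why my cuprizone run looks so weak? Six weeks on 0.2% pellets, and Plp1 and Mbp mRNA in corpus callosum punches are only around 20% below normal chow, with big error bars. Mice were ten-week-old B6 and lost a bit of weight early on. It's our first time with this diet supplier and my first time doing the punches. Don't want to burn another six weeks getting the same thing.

I'd suspect the punches first, then the diet and timing.

1. Punches easily catch neighboring tissue or spared lateral callosum. Dissect the caudal midline at matched levels.
2. Pellets can underperform, even with early weight loss. Try 0.2% cuprizone freshly mixed into ground chow, replaced every two days.
3. Myelin transcripts rebound by week six despite continued feeding. Harvest at weeks two to three for mRNA loss, or five for demyelination.

If you have fixed tissue, stain for myelin and Iba1. A clear lesion points to sampling or rebound, while intact myelin implicates the diet. Otherwise, run Gfap and Cd68 on your cDNA, since strong induction suggests the diet worked.

Before repeating, compare pellets, powder and normal chow for two weeks, with three mice each. Working diet should cut Plp1 by well over half.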